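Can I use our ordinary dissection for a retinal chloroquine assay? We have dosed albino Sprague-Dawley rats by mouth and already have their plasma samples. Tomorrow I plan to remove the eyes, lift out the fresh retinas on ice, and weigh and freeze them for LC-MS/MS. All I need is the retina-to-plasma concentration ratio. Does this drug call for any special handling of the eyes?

Melanin can concentrate chloroquine so heavily behind the retina that a trace of adhering pigment inflates the retinal result. In pigmented rats, that justifies fixing the eye in formalin for 90 minutes to help the layers separate.

Your rats are albino, so that melanin reservoir is absent. Go ahead and dissect fresh, clear away the vitreous, weigh and freeze. Divide each retinal concentration by the matching plasma concentration. Fixation would add a risk of its own, since it may lower measured concentrations in albino eye tissues by up to about half.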